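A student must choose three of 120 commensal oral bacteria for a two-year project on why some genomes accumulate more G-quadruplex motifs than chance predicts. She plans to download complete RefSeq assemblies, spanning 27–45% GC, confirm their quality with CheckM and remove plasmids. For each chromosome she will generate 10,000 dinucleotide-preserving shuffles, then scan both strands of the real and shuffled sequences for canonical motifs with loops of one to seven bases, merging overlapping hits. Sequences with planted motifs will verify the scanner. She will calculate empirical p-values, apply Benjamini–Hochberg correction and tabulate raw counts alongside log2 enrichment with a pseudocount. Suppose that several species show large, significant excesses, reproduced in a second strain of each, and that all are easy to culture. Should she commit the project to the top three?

The meaning of an excess depends on what the shuffle destroys. Besides scattering motifs, shuffling a whole chromosome erases local GC variation, strand skew, codon structure and repeats. A canonical motif needs four runs of at least three guanines, so its frequency rises very steeply with local guanine content. An AT-rich chromosome containing GC-richer ribosomal operons or islands can therefore beat its shuffles without any process favouring quadruplexes.

The expected counts make this more serious. As a rough estimate, a two-megabase chromosome would contain about ten chance motifs at 45% GC, but far fewer than one at 27%. At the low end, a single motif copied in five ribosomal operons or a dozen insertion sequences could produce a large, significant enrichment, with its rank depending partly on the pseudocount. Merging overlaps does not collapse these dispersed copies, and removing plasmids leaves integrated elements in place. Raw counts would expose small numbers but not their origin. A second strain offers little protection because it shares most of the same architecture.

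Other concerns are less persuasive. Complete, checked assemblies make contamination unlikely, and planted motifs test the scanner adequately. Ten thousand shuffles resolve p-values to about 0.0001, below the strictest threshold of roughly 0.0004 for 120 tests at a 5% false discovery rate. Restricting loops to seven bases misses some quadruplexes, but applies the same definition to real and shuffled sequences.

She should not commit yet, because there is a substantial risk that the top three reflect ordinary composition or duplication. Two checks should come first. She should rerank the candidates against a null that preserves local composition, shuffling synonymous codons within genes and dinucleotides within short noncoding windows. She should also map the hits and recount with each repeat family represented once. The weakness of the present null is fairly certain, although its effect on these particular species is unknown. Those retaining an excess across many independent loci would justify two years of work.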